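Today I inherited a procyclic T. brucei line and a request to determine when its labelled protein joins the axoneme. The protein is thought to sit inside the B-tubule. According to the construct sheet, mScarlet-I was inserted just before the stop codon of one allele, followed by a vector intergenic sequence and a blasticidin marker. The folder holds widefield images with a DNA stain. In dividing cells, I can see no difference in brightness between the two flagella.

That vector sequence after the tag means the allele has lost its own 3′ untranslated region (UTR). Trypanosomes regulate expression mostly after transcription, often through that region. The tag might also disrupt a contact that normally delays entry. A late protein could therefore appear in the growing flagellum with perfectly convincing localisation. The evidence for this artefact is narrow and qualitative, so I cannot guess its likelihood and need to test this gene myself.

1. Above all, I need a separate N-terminal line that keeps the native 3′ UTR. I'll record that it replaces the 5′ UTR instead.
2. I'll use mScarlet-I again. It matures quickly, whereas original mScarlet could leave young flagella dark and make an early protein seem late.
3. I'll image both lines with the same settings and pick cells with two flagella, using two kinetoplasts and one nucleus as a guide. The new flagellum is the posterior one.
4. For each flagellum, I'll subtract background from the summed intensity and divide by length. Then I'll calculate R = new value / old value for each cell. Cells with barely any signal in either flagellum tell me nothing.
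5. I'll plot R against new flagellum length, keeping the lines apart. R near one in both supports addition during assembly. R well below one in just the N-terminal line suggests that the inherited construct hides late addition. An R above one needs checking too.
6. If the lines disagree, either tag could be at fault. I'll turn to wild-type cells, using an antibody, or electron microscopy if the protein forms a recognisable structure. A C-terminal fusion that keeps the native 3′ UTR would help explain the difference, since restored asymmetry would point to regulation and continued equality to the tag.

For now, my report will say that the fusion can enter growing flagella and that the native protein may still arrive later.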